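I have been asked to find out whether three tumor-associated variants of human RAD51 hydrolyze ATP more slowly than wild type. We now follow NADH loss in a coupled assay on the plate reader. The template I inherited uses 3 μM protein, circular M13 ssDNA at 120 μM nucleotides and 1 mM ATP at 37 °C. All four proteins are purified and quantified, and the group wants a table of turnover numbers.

Dividing 120 by 3 gives 40 nucleotides per protomer. That would be fine if activity leveled off once all the protein was bound, but human RAD51 passes through a maximum and slows as more ssDNA is added. The variants need not slow in proportion, so one with little more than half the normal turnover could match wild type on this plate. Reading NADH does nothing to change that.

I will center the plate on 3 nucleotides per protomer, which is 9 μM. Each protein, still at 3 μM with 1 mM ATP, gets 0, 3, 6, 9, 12, 18, 30 and 90 μM nucleotides. The expected optimum rests on a narrow set of conditions, so I need to locate it in our coupling buffer.

If the peaks coincide, I will tabulate blank-corrected rates per protomer there. A lower peak that extra DNA cannot rescue argues against weak binding. A peak displaced toward more DNA suggests poor binding or assembly, in which case I will recheck concentrations, measure binding directly and show the whole curves.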